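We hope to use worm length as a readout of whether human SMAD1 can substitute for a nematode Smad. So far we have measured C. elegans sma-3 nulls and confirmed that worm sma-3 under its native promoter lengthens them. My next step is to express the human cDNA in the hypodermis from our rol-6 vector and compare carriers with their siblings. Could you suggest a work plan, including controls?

Use elt-3 as your first hypodermal driver. Even the worm's own Smad can fail to rescue from rol-6 or dpy-7, although both promoters function in the hypodermis. With your present design, you could blame the human protein for a promoter problem.

Place each coding sequence under elt-3 and under the native sma-3 promoter. Expect elt-3 to give only part of the native rescue, perhaps under half, even with worm SMA-3.

If a hypodermal construct does nothing, co-inject it with myo-2 and marg-1 constructs expressing worm sma-3 in the pharynx, and compare with that pair alone. This can uncover a sizable contribution that single constructs miss.

Raise several lines from fluorescent larvae. Image synchronized animals kept at 20°C at 96 hours after egg laying and around 120 hours, once all are laying, since early readings overstate rescue. Report percentage gain as 100 × (carrier mean / sibling mean − 1).

Promoter performance is inconsistent across labs and may differ for a human protein. Check elt-3 against rol-6 with worm sma-3 before interpreting SMAD1.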